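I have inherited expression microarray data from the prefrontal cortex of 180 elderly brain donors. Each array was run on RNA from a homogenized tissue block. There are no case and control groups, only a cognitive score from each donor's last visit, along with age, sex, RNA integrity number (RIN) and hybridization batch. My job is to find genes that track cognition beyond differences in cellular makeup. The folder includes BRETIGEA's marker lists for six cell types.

Using all six is tempting, but I would get a score even from unrelated genes. On arrays, as in sequencing, markers must rise and fall together to measure abundance. BRETIGEA's oligodendrocyte progenitor (OPC) markers barely do so in aged cortex, so I expect to keep five types.

To confirm that on this platform, I'll choose one probe per gene, take each type's top 100 markers and calculate their median pairwise Pearson correlation across donors. I expect about 0.1 for OPCs and 0.4–0.8 elsewhere, though these aren't validated cutoffs.

Next I'll draw 50 of each type's top 500 markers at random, or 25 of 250 for OPCs, and estimate abundance. After 100 repeats, I'll correlate the runs. Any type with both weak correlations and shifting estimates goes. Comparing a score with its own markers would be circular.

If only OPCs fail, I'll compute BRETIGEA's SVD scores for the rest and fit log intensities not yet corrected for covariates:

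`~ cognition + batch + RIN + age + sex + neuron + astrocyte + microglia + oligodendrocyte + endothelial`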